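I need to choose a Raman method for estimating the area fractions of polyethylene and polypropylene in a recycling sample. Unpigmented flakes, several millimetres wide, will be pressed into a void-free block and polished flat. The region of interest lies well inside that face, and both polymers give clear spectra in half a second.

With no pigments present, I can put aside the usual concern about their fluorescence.

Turning classified pixels into area does remind me that objects shrink when their margins are too faint to assign. Fast maps of loose microplastics can lose rims and whole particles that way. Labs differ on it, so on a filter I would check against a photograph.

But that loss needs somewhere for the signal to fade. Every point on this face is thick, solid polymer in the same focal plane. Where one flake ends, another strong spectrum begins, and no edge falls away to bare support.

I'll run an ordinary half-second map, cluster the spectra, identify the clusters against the library, and report each polymer's share of the pixels.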